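**Handout: carryover**

A nanopore sequencer's pores can fail soon after receiving DNA from a blood culture treated to remove human cells. Contaminants left by the preparation are probably responsible. More generally, a step that serves one purpose can leave residues that spoil the next.

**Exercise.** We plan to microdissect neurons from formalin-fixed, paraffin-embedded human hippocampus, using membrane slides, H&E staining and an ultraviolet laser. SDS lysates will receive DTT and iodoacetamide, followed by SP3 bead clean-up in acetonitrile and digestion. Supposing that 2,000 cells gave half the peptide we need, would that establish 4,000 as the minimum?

**Solution.** Residues of a preparatory treatment enter these reactions too, so low output needn't mean insufficient input. Staining corresponds to cell removal, and peptide preparation to sequencing. We would underestimate what each neuron can supply and dissect more than necessary.

Reducing and alkylating in H&E lysate can forfeit up to 80% of the yield, with eosin the probable cause. The sequencing laboratory can skip its treatment, but our stain guides dissection, so we wash it out. Bind the lysate to 200 µg of beads in 70% acetonitrile, then rinse twice in 70% ethanol and once in acetonitrile. Reduce, alkylate and digest afterwards, which restores yield to about the unstained level. Set the cell number from a fluorometric measurement of those peptides.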